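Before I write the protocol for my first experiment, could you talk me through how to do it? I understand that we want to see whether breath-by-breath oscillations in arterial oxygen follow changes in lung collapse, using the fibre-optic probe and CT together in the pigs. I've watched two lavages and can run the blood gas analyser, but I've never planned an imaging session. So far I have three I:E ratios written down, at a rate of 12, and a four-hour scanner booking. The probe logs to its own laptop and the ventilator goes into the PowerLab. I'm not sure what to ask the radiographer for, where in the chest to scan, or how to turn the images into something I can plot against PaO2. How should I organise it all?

Build the session around cine CT at one fixed level, recorded alongside PaO2 on a shared clock. Rehearse without a pig first, since synchronisation is the easiest thing to get wrong.

- Ask the radiographer for dynamic scanning without table movement, rotations of 0.5 seconds or less, three adjacent slices of roughly 5 mm acquired together and a soft tissue kernel. Check tube heating limits and export DICOMs with acquisition times.
- Choose a level 2 to 3 cm above the diaphragm dome, checking that it stays clear at end expiration.
- Feed the probe output and scanner exposure signal into the PowerLab if possible. Otherwise, mark each run with a brief breath hold visible in all three records.
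- Randomise the ratios, holding PEEP, tidal volume and FiO2 constant. For each, recruit, stabilise for 10 minutes, take a gas and scan for 30 seconds, giving six breaths. Repeat the first ratio to check drift.

Allow an hour for transfer and setup, two for scanning and one spare, with lavage done beforehand if possible. Add whole-lung inspiratory and expiratory holds to check that your slice is representative.

For analysis, outline the lung including collapsed regions, and calculate the percentage of lung mass between -100 and +100 HU per frame. Plot this and PaO2 against time, allowing a few seconds for circulatory and probe delay. Inspiration can carry denser lung from nearer the hila into this slice, hiding part of the fall in collapse. This may not hold in every setup, so check whether density rises towards the head across your three slices.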